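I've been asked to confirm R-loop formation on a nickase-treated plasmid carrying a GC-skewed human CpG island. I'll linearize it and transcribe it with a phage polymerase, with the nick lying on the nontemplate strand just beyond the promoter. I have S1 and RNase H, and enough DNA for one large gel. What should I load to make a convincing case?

I should expect RNase H to increase S1 cutting here, since the RNA shields the template. I'll load nicked and unnicked DNA, transcribed or not, with no enzyme, each singly and both together. The signature is a sharp fragment ending at the nick, plus a smear.

The template could stay bare because S1 eats the loose flap, though I favour the flap folding on itself, as forks survive RNase H alone. I'll check hybrid loss separately by S9.6 supershift, and count cleavage needing nick, transcription and both enzymes as support for R-loops.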